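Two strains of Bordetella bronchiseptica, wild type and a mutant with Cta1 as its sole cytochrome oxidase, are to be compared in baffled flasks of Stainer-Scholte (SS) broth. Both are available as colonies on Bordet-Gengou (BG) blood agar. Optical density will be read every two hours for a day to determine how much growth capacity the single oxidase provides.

A growth curve reflects the inoculum's previous medium as well as its genotype. For turbidity to rise, cells must first tolerate the transfer and then multiply in the broth. A flat curve cannot tell us which requirement failed, yet only the second concerns the oxidase's sufficiency.

Moving from BG to SS broth replaces undefined nutrients with defined ones and a solid with a liquid. Inserting an SS agar plate makes these changes occur one at a time while leaving the final test conditions the same. If growth then appears without genetic change, the oxidase was sufficient all along. The Cta1-only strain behaves this way, failing from BG but growing at close to the wild-type rate from SS agar.

The procedure follows. Restreak both strains on SS containing its normal supplement and 1.5% agar, and grow at 37°C until pickable. Raise at least three single-colony broth starters each, and begin the curves at an OD600 of 0.1.

This reasoning identifies no mechanism, and the evidence is qualitative. Verify it with density-matched inocula from each agar, and sequence the recovered culture against its parent.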